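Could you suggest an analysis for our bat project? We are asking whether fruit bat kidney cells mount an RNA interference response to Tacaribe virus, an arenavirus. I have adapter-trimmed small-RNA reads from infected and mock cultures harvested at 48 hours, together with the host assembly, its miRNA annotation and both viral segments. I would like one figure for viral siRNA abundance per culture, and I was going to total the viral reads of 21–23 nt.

Before totaling anything, align with soft clipping and see whether your most abundant viral reads begin at a segment end with an extra 5′ G. In the related virus LCMV, such fragments appear largely Dicer-independent. They peak at 20 nt and spill into the 21–23-nt range, even after RISC purification. An end-to-end aligner hides them by discarding the reads or scoring the G as a mismatch. The evidence comes from LCMV alone, so let your own reads decide whether to filter.

1. Map 18–32-nt reads to a combined bat and viral reference with complete termini. Run STAR in local mode without splicing, requiring 16 matched bases and a mismatch fraction no higher than 0.1. Set the length-scaled score and match thresholds to zero.
2. Keep multimappers and count each once, since the termini resemble one another. Allow three clipped bases at most, and include them in read length.
3. Rank viral reads by abundance, showing position, strand, length and extra bases. Examine all four segment ends. A 5′ G appears as a final C in reverse-strand records, and it will not be clipped if your reference includes it.
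4. If terminal reads with a non-templated G are present, tally them separately. Do not mask the termini, where likely Dicer products can also cluster.
5. Divide the remaining 21–23-nt viral reads from both strands by bat miRNA reads and multiply by 1,000,000. Report a second value with the separated 21–23-nt reads restored, since some could be true siRNAs.
6. Look for a peak near 22 nt on each strand. Tally 5′ positions modulo 22 by strand, across each segment and within its terminal 100 nt, making sure no single sequence creates the leading register. Compare with Dicer-deficient cells if you have any.

If there is no peak, describe your figure as candidate siRNA-sized reads only.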